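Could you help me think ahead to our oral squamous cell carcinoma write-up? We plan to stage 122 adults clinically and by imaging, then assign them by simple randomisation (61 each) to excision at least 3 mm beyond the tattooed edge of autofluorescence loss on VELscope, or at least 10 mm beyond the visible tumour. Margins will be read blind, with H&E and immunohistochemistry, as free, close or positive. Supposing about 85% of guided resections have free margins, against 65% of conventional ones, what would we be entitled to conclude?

Let's put the counts on the board: about 52 of 61 free margins with guidance, against 40 of 61 conventionally. That is a difference of about 20 percentage points, with a rough 95% confidence interval of 5 to 35 and a p value around 0.01 to 0.02.

Could simple randomisation have handed the guided arm easier tumours? Suppose it had 15 percentage points fewer advanced cases, and those cases were 30 points less likely to have free margins. That would explain only about 5 of our 20 points. Chance imbalance is also already reflected in the interval, so a prespecified adjustment for stage and site is unlikely to overturn the result.

Next, are we just cutting wider? The guided line lies outside the conventional one wherever fluorescence loss extends more than about 7 mm beyond the visible tumour, and can lie inside it elsewhere. Guidance therefore need not enlarge every specimen, and taking extra tissue where it is abnormal is part of the strategy we randomised. Recording specimen dimensions will help explain a benefit, but larger specimens would not invalidate it.

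We should also consider depth, because autofluorescence examines only superficial mucosa. Deep failures should be similar in both arms and would tend to dilute the advantage. If much of our gain appeared at the deep margin, we would suspect that surgeons had operated differently in other ways. Nothing here suggests that, and reporting mucosal and deep margins separately will show it.

We would be entitled to conclude that, in patients like these, excision at least 3 mm beyond fluorescence loss yields histologically free margins more often than excision at least 10 mm beyond visible tumour. Our best estimate is one extra free-margin resection per five patients, although its size is imprecise. We should report close and positive margins separately, and leave claims about recurrence, survival and function to follow-up.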